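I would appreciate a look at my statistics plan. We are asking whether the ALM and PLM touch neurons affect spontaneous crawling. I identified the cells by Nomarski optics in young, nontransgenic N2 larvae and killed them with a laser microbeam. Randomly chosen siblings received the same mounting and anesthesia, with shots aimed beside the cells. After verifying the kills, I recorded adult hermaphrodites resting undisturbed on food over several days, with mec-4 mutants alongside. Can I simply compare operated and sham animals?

The standard analysis subtracts control sibling speed from ablated speed, and its weakness is that it misses any defect both groups share. That matters when touch neurons express miniSOG, which can hamper crawling before any light is applied. Evidence for that effect is mixed, so users of such lines should check dark carriers against transgene-free worms, using quiet hermaphrodites on food.

Your animals are nontransgenic N2. There is no construct to impair the controls, and your shams cover handling and laser exposure. Go ahead with the comparison you proposed.

Average speed within each plate, then estimate operated minus sham speed, treating plates as replicates and day as a block. Report the difference with its 95% confidence interval.

An interval wholly below zero supports a role for these cells in promoting crawling. A narrow interval around zero, with the mec-4 animals slow as expected, argues against a large effect of losing ALM and PLM in this assay. A wide interval means you need more plates. You do not need additional strains.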